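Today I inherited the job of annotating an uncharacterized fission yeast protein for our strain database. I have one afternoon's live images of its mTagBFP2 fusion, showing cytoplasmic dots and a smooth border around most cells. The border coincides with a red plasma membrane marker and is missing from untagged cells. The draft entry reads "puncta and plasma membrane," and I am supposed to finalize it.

The tag makes me hesitate. In budding yeast, many mTagBFP2 fusions appear at the plasma membrane spuriously and intermittently, and such signal would pass both of these controls. I don't know whether fission yeast does the same, so I need to check.

I'll substitute GFP, leaving promoter, linker, terminus and copy number alone, and image the pair together on at least three days, counting bordered cells per day. A reproducible green border supports the entry. A border seen only in blue goes down as a probable artifact. Meanwhile, I'll mark it unconfirmed.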